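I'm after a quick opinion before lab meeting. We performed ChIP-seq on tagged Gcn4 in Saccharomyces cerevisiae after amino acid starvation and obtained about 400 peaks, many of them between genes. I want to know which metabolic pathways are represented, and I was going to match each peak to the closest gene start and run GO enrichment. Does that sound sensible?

Yes, go ahead. Closest-gene matching causes trouble when distant enhancers skip over genes, as they often do in human cells. There you would add enhancer links and use proximity for the remainder. You are working in budding yeast, where activating sequences generally act within a few hundred bases of their promoters, so that concern doesn't apply. Match peaks to the closest start, inspect those between divergent genes, and test GO terms with adjustment for assigned sequence length. Report the pathways passing FDR < 0.05.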